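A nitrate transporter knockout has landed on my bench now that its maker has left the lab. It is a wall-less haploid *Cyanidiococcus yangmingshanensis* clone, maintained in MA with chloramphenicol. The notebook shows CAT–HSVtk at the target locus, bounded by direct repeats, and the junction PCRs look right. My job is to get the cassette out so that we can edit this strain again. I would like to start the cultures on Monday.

Above all, I must get the right drug, which is 5-fluoro-2′-deoxyuridine (5-FdU). Seeing HSVtk makes me think of ganciclovir, and for *Galdieria* that would be fine. In this species it scarcely checks growth, so the occasional recombinant would be lost among dividing parental cells.

On Monday I will wash out the chloramphenicol and resuspend the knockout in MA with 10 µg/mL 5-FdU. Wild type gets the same treatment, and each strain gets a drug-free flask. My clone may differ from the one background behind this dose, so I will add 5 and 20 µg/mL for both.

The following Monday, I am looking for a mostly dead knockout beside living wild type. Mere slowing throughout would send me to another HSVtk substrate. I will label the dead-looking flask so that nobody discards it, because recombinants should not show until about day 21.

Then I will isolate clones, run flanking and cassette-specific PCRs, and test for renewed chloramphenicol sensitivity, in case any survivor has simply mutated its kinase.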